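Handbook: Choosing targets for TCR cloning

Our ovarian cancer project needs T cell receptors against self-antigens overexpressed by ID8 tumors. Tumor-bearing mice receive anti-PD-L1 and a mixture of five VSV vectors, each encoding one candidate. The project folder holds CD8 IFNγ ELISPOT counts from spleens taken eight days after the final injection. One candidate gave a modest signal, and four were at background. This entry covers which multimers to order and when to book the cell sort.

Most people would order a multimer for the lone positive and sort on day 8. That could lose useful receptors, because self-antigen responses can keep growing while antiviral responses contract, and a fifth of the dose may leave them undetectable early.

1. Hold the order and schedule a cohort for about 30 days after final dosing. This matters most, since early negatives may be positive by then.
2. Give each candidate alone at the same full dose, to remove the handicap of pooling.
3. Include blockade alone and an irrelevant vector matched for dose, blockade and date, because both treatments alter antitumor responses.
4. Assay CD8 cells against candidate peptides, ID8, unrelated tumor and a vector peptide to establish specificity. Calculate (stimulated − unstimulated spots) × 10^6 / CD8 cells plated.
5. Record deaths, since survivors can exaggerate the response.
6. Order multimers for candidates exceeding the vector control, and sort at the interval when they were positive.

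Evidence for the delay comes from one antigen in one model, so sample later if counts are borderline but climbing.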